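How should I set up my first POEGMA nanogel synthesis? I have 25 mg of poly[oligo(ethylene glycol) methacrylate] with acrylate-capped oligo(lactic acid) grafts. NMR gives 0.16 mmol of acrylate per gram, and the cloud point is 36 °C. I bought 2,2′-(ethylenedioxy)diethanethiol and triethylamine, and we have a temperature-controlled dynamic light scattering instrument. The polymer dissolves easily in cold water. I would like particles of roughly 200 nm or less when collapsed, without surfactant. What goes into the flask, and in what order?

Put the polymer, dithiol and amine together in tetrahydrofuran (THF), then drip that solution into hot water.

Simply heating the ingredients in water could hit your size target and still leave you with aggregates that fall apart at room temperature. The likely reason is that precipitation from THF buries the reagents next to the acrylates, while collapse from water mostly excludes them. By that reasoning I would also avoid adding dithiol to preformed particles, although that is untested.

1. Calculate the dithiol for one thiol per acrylate: 0.5 × 0.025 g × 0.16 mmol/g = 0.002 mmol, or about 0.36 mg.
2. Bring 150 mL of deionized water to 70 °C in a fume hood. Skip saline buffers, since physiological salt can make the particles several times larger.
3. Dissolve your polymer in 50 mL of THF. Mix in 0.36 mL of a 1 mg/mL dithiol stock in THF, followed by a catalytic amount of triethylamine.
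4. Begin adding this to the water immediately, drop by drop, stirring hard. Left standing, it can react prematurely. Never seal the flask, because you are above THF's 66 °C boiling point.
5. Continue heating at 70 °C for two hours. Expect the solvent to take around an hour to leave.
6. Measure both diameter and scattering intensity while hot, at 20 °C, and after heating again.

The cold reading is the decisive one. Real nanogels grow as they take up water and then shrink on reheating. Loose aggregates dissolve, leaving little more signal than a blank. Should that happen, repeat the NMR and try other dithiol and catalyst levels, selecting for survival in the cold.

Get cryogenic electron micrographs if you can, since one apparent particle may be a cluster of smaller ones. Treat the amounts as a first attempt, because experience with this procedure is limited to one lightly acrylated copolymer.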